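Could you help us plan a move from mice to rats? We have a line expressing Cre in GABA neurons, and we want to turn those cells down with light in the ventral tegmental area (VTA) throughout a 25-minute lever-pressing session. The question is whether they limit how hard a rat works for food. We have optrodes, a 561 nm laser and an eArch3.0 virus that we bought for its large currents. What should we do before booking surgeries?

Order Cre-dependent eNpHR3.0 and pilot that first. In VTA GABA cell bodies of awake mice, eArch3.0 inhibition can wane within a minute of steady light, while eNpHR3.0 can hold for half an hour. Large currents measured elsewhere do not promise endurance, and your rats could spend most of the task barely inhibited, giving you a false negative. The evidence is thin, differs between labs and may not transfer to rats, so check it in yours.

Inject bilaterally and wait at least four weeks. Start at about 10 mW through 200 µm, 0.22 NA fibers. Find responsive units with one-second pulses ten seconds apart, keeping those whose decrease exceeds 95% of shuffled on/off differences.

Then run the deciding test by leaving the laser on for all 25 minutes. Calculate 100 × light-on rate / light-off rate in matched behavioral states, using bins of seconds for the first minute and minutes afterward. Test each against 100% with Bonferroni-corrected one-sample tests. Book the main cohort once late suppression proves about as deep as early suppression, and include identically illuminated fluorophore-only rats.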